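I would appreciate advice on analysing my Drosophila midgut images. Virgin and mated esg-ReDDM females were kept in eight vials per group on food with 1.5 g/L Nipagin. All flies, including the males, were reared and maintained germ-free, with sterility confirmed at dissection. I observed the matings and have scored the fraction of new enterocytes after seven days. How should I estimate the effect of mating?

You can compare the groups directly. With conventionally reared flies, I would first ask about slime on the virgins' food, because microbial growth there can raise baseline renewal and mask a mating response. Your cultures were germ-free through to dissection, so that cause is absent. There is no reason to add preservative or repeat the experiment on different food.

Average the fraction of new enterocytes across the guts from each vial, giving eight values per group. Plot those values so that readers can see the absolute levels. Divide the mean for mated vials by the mean for virgin vials, and obtain a 95% confidence interval, for example with Fieller's method. Vials are the replicates because flies housed together share an environment.

An interval wholly above one supports increased renewal after mating. A narrow interval around one that excludes any change you consider meaningful supports no appreciable effect, while a wide interval spanning one leaves the question open. Report the estimate as applying to germ-free females of this strain at seven days.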